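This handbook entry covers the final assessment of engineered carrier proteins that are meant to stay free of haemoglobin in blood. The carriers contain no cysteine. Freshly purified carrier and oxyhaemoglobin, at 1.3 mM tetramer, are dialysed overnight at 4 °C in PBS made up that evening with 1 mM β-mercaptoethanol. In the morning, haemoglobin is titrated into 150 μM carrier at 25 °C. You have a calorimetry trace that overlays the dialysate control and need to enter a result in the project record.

The dialysis buffer already contained fresh reductant. Concentrated oxyhaemoglobin can give false negatives after a night without that protection, probably from oxidative damage, but these samples had no such exposure. Follow the ordinary procedure for a flat trace, with no replacement preparation.

1. Subtract the complete haemoglobin-into-dialysate titration. Tetramers split into dimers as they are diluted, so raw peaks occur whether or not the carrier binds.
2. If the corrected heats show no trend, enter "no binding detected by calorimetry at 25 °C" with the concentrations and buffer. Do not fit a dissociation constant, because featureless data cannot define one.
3. Run the sample and its blank at a second temperature, such as 15 °C. An interaction with almost no enthalpy change at one temperature will often show heat at another.
4. Check the result by pull-down or NMR. These can reveal weak association whose heat is lost in the haemoglobin background.
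5. If those checks are also negative, accept the carrier as a non-binder under the tested conditions, since independent measurements now agree.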